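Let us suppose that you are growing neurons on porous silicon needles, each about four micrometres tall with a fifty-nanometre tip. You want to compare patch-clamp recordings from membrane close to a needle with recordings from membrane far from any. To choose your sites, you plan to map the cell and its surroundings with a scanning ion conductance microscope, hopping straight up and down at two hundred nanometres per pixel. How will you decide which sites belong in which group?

Each pixel in that map records where the approaching pipette's current fell by a preset amount. An object appears only if it triggers that stop. With your settings, bare upright silicon needles do not appear at all. Perhaps a wall almost parallel to the pipette blocks too little current, but that is only a candidate explanation.

Now, some needles covered by cells will show, and that makes the map look trustworthy. Yet a site you call distant could have an exposed needle right beside it.

So bring the pipette down to about thirty-three degrees above the substrate, and make it hop along that same line. You will see the needles, and also the facing side of the neuronal cell body. Divide height by the sine of the angle to plan your hops: more than 7.3 micrometres for the needles, and more again for a taller cell. Expect about six micrometres of shadow per needle. Correct the slope, then rotate, so that the apparent steps become recognisable. Then assign recording sites only where that tilted map shows you the surroundings.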